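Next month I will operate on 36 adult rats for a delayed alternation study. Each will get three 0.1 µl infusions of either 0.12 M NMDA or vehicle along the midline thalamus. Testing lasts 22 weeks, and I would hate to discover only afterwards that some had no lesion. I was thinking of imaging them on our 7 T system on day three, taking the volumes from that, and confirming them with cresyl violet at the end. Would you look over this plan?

I would scan sooner and take your volumes from NeuN sections. Your two proposed measures err in opposite directions: early oedema extends well beyond the eventual lesion, while cresyl violet makes it look too small.

**On the day of surgery**

1. Image each rat at one hour, when the bright region at 7 T is already obvious and larger than on later days. Use T2-weighted turbo-RARE with 0.3 mm slices, 0.08 mm pixels, TR 2000 ms and effective TE 48 ms.
2. Inspect the needle tip's position, then calculate bright volume as summed outlined area times slice spacing. Expect a substantial patch after a good infusion, and little beyond the track after vehicle or a failure.
3. Process an initial batch, including vehicle rats, for histology. Derive your cutoff from it and remove subsequent failures before training.

Bright volume at this stage is about five times the final damage. The ratio differs greatly from rat to rat, so do not try to scale it down.

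**After testing**

4. Block free-floating 40 µm sections and leave them in 1:2000 mouse anti-NeuN for 18 hours at room temperature. Apply 1:500 biotinylated secondary for one hour, followed by avidin-biotin peroxidase and diaminobenzidine.
5. Take every fourth section from a random start and draw around the zone lacking neurons, keeping gliosis inside the outline.
6. Multiply the area total by 0.16 mm. Trace more sections if the Gundersen-Jensen coefficient of error is over 7%.
7. If tissue has collapsed, compare spared thalamic volume with your shams as well.

Cresyl violet labels glia too, so low-power tracing gives roughly half the NeuN volume, and probably less at 22 weeks.

The evidence is limited, and other groups have had mixed results. Let your initial batch test the screen, and compare both stains on adjacent sections, using an undamaged structure to control for shrinkage.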